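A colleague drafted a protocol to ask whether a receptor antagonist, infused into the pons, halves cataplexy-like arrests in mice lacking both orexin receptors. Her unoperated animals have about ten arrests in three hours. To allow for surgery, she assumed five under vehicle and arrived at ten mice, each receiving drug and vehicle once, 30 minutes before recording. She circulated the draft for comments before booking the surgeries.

The allowance for surgery is probably about ten times too optimistic. Pontine cannulation followed by infusion shortly before recording can remove around 95% of arrests, although intraperitoneal saline leaves them near baseline. She should expect about 0.5 per vehicle session, with most sessions empty, leaving almost nothing to suppress.

For 80% power at a two-sided 5% level, a crossover needs n = 7.85 × [1/m + 1/(Rm)] / (ln R)² mice, where m is the vehicle count per mouse summed over sessions and R is the rate ratio. With both at 0.5, that is about 98 mice. If 2% or 10% of arrests remain, it is about 245 or 49.

These percentages rest on limited evidence, so she should first record pilot mice before surgery, after recovery without infusion, and after vehicle. If counts collapse, she needs to raise them before testing suppression. Longer recovery, habituation, remote infusion and palatable food are all untested but worth piloting. She can then recalculate from the measured vehicle rate and confirm by negative binomial simulation.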